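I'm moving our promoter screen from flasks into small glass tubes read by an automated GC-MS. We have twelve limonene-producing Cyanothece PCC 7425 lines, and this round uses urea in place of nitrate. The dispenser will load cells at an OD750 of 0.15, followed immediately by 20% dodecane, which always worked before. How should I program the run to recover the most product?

Dodecane that is nearly harmless on nitrate can stunt dilute urea cultures, losing more limonene than early trapping saves. Program the solvent addition for about 72 hours after inoculation, and leave it on. That timing has limited support, so first recheck tolerance in your tubes with immediate, delayed and no overlay in triplicate, alongside nitrate controls with equal nitrogen. Divide overlaid growth by overlay-free growth in each medium to expose inhibition. Pick the timing that recovers the most limonene per culture volume, since per-cell figures can hide lost growth.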